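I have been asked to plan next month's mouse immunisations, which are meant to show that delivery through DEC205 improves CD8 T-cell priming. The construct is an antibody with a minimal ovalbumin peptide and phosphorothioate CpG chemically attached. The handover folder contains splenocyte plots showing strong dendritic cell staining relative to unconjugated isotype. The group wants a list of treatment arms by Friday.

Before choosing arms, I need to know what holds this construct on cells. The antibody, peptide and CpG could each do it, and the existing control lacks both cargoes. Good priming might therefore owe little to DEC205.

My priority is an isotype with matching peptide and CpG loads. I will titrate both conjugates and bare anti-DEC205 on CD8α+ and CD8α− dendritic cells, trying 30 nM as a likely subsaturating conjugate dose. Cells will get a 15-minute pretreatment with unlabelled antibody (100 µg/ml), free peptide (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM). I need combinations too, because CpG binding could hide peptide binding. From the medians, I will compute (unblocked − blocked)/(unblocked − background).

If peptide competition reduces staining, I will request genetically fused full-length ovalbumin. Attaching CpG can bring stray binding back, so I must recheck the finished product.

The loaded isotype also gets its own arm, with uptake and priming both measured. The binding evidence behind these precautions is thin, and staining cannot tell me which construct will prime better.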